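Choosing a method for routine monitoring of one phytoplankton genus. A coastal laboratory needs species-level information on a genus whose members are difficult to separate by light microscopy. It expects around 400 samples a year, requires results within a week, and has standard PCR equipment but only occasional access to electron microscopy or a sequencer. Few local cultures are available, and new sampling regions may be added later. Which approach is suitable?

I would use genus-specific ITS fingerprinting (ARISA), with PCR in house and products posted weekly for capillary sizing, usually a few days' turnaround. It needs few cultures and can flag possible newcomers as new peaks.

1. Check in reference sequences that the species differ in amplicon length, and whether the primers match other local genera.
2. Filter 250 to 1,000 mL of seawater, extract, and amplify with one FAM-labelled primer.
3. Identify peaks by sequencing cloned products or single cells, reserving electron microscopy for confirmation. Repeat this for each new region.
4. Base richness and proportions on confirmed target peaks and report others separately, since related genera can give similar sizes. Pseudo-nitzschia PnAll primers, for example, also amplify the cold-water Fragilariopsis oceanica.
5. Pair profiles with genus-level microscope counts, because peak heights are only semi-quantitative.

Species-specific PCR, or qPCR for abundance, is better if only a few known species matter, but misses newcomers. Outsourced metabarcoding is better if species share fragment lengths, though weekly turnaround is harder. Freeze duplicate filters for later checks.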